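When two enzymes anchored on yeast fat droplets give less product than one anchored alone, it is easy to conclude that the second enzyme dislikes being tethered. Yet each can help when anchored singly. They probably compete for the droplet's limited surface, so that adding one displaces some of the other.

Microscopists meet a similar puzzle. A mutant of the recycling protein LC3 that cannot be linked to lipid may stay off membranes in normal cells, yet gather there when no LC3 can be linked. Possibly the normal form takes its place. In each case, a capable molecule seems to fail because of its company.

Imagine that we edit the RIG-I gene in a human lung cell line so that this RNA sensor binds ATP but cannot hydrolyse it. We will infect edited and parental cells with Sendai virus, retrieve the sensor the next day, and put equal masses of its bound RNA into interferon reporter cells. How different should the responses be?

The sensor is the contested surface, and viral RNA must share it with far more abundant host RNA, which hydrolysis normally dislodges. A forecast that keeps all the viral RNA and merely adds host RNA could be much too hopeful.

When this kind of mutant is overexpressed, it collects roughly triple the RNA, suggesting a third of the potency. In fact that RNA is essentially non-stimulatory, apparently because host RNA takes the viral RNA's place. At natural expression levels this remains a suspicion, but prepare for a response near background. Include an irrelevant pulldown, dilute the parental RNA serially to find the smallest detectable activity, and measure viral RNA before and after capture. Displacement should lower the fraction captured.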